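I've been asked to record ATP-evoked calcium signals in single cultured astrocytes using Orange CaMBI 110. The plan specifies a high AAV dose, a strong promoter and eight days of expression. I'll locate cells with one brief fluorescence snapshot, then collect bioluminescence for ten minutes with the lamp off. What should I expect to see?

Photodamage would be the standard worry, but the recording uses no illumination.

The long buildup of one protein bothers me more, because crowding can drive molecules into assemblies that an assay barely sees. In NMR, clumping erases the signals from a protein's core and makes a folded sample look unfolded. Here, clumped sensor could make lively astrocytes look indifferent to ATP.

In neurons, overexpressed Orange CaMBI 110 forms puncta, and those cells retain fluorescence but lose their responses and most of their bioluminescence. Cross-linking may be responsible. With high-dose AAV, the window seems to close between days 4 and 5. For astrocytes, I can only suspect that day 8 is late.

I'll stagger transductions, provisionally aim for day 4 and count puncta daily from day 2. Comparing early and late dishes should show whether responses fade as puncta appear. For the real recordings, I'll use the first day on which diffuse cells measurably brighten with ATP, excluding punctate cells beforehand and reporting their fraction.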